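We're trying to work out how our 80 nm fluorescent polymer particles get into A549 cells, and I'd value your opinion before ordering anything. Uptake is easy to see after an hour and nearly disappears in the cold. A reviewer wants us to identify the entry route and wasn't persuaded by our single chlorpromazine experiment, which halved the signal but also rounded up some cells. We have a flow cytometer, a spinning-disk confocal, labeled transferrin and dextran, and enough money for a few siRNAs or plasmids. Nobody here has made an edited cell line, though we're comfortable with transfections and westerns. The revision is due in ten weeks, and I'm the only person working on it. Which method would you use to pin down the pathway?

I'd use siRNA against clathrin-mediated endocytosis and measure uptake by flow. Clathrin is a sensible first candidate at 80 nm, and knockdown addresses the toxicity objection without an edited line.

Order two siRNAs each against clathrin heavy chain (CLTC) and the AP-2 mu subunit (AP2M1), one against caveolin-1, and a non-targeting control. Transfect at 10 to 20 nM, repeat at 48 hours, and assay at 96 hours with a parallel western. Give particles for 30 and 60 minutes, keeping serum constant because adsorbed protein can change the route. Compare median fluorescence in live single cells across three independent experiments, subtracting a 4 °C control to estimate internalization.

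Check each block with a known cargo:

- For clathrin, serum-starve for 30 minutes, give 10 to 25 µg/ml transferrin for 5 to 10 minutes, and acid-wash. Aim for at least 70 to 80% inhibition.
- For macropinocytosis, pretreat with 25 to 50 µM EIPA for 30 minutes and keep it present during uptake. Confirm that 70 kDa dextran uptake falls while transferrin is largely spared, since smaller dextrans are less selective.

If particle and transferrin uptake both fall after CLTC and AP2M1 knockdown, you have a good case for clathrin. If only transferrin falls, don't exclude clathrin yet, because some endocytosis may keep running on residual clathrin too scarce to support transferrin uptake. This is unsettled and may not apply to your particles, so check by plotting both uptakes against remaining clathrin on days 3, 4 and 5, aiming for at least 90% loss. If particles still enter, report that uptake tolerates the depletion you reached. Then look to the caveolin and EIPA results, and back up any EIPA effect with Rac1 or PAK1 siRNA. Partial effects may mean incomplete depletion or several routes, the latter being a perfectly publishable answer.

Should knockdown be weak or make cells sick, express tagged AP180-C overnight and compare expressing cells with their untransfected neighbors. Dynamin-2 K44A is useful too, but it won't distinguish clathrin from caveolae.

Allow three weeks for setup, four for replicates and confocal stacks confirming that particles are inside, and three for follow-up and writing. While the siRNAs ship, spin-filter the particles and test the filtrate on cells, because leached dye can masquerade as uptake.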